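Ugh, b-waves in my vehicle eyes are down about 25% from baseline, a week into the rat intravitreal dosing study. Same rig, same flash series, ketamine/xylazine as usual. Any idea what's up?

My best bet is a session difference, especially body temperature, since a slightly cool rat can easily lose that much. Next come incomplete recovery from the injection, then the vehicle itself.

Rerecord a few alongside uninjected rats, at 37 °C, matching dark adaptation, time of day, dilation, electrode placement and time since anaesthesia. If amplitudes return, it was probably the session. If only injected eyes stay low, check for cataract, haemorrhage, inflammation or detachment, and repeat in a week, when mild injection effects should be easing.

A persistent loss in clean eyes warrants checking vehicle pH, osmolality and endotoxin, and testing it against saline. Use undosed rats for this, to check the remote possibility that drug in one eye is affecting the other. Meanwhile, compare treated eyes with vehicle eyes from the same session, and each with its own baseline.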